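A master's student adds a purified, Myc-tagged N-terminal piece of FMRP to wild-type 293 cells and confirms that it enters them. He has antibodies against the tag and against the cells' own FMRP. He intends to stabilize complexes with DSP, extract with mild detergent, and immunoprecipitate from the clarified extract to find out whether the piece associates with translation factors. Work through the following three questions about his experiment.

Question 1. The usual approach is to apply 0.5–2 mM DSP, so why might that lose his bait?

FMRP self-associates and binds ribosomes, and heavy crosslinking probably joins these assemblies into networks. Even at 0.5–1 mM, he should expect most of the fragment to sediment during clarification, before it meets an antibody.

Question 2. Would four twofold dilutions from 1 mM reveal a suitable dose?

They might well miss it, since they end at 62.5 µM and the soluble window can lie at 1–10 µM, some two orders of magnitude below standard. He should center his pilot near 10 µM, treating for 30 minutes at room temperature with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM.

Question 3. How does he choose and verify the dose?

He blots equal cell equivalents of both fractions under reducing conditions and divides pellet signal by soluble signal for the fragment and endogenous FMRP. He takes the last dose before either ratio clearly exceeds its zero-DSP value. Because a benefit over omitting DSP is unproven, he also compares partner recovery with an uncrosslinked pulldown.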